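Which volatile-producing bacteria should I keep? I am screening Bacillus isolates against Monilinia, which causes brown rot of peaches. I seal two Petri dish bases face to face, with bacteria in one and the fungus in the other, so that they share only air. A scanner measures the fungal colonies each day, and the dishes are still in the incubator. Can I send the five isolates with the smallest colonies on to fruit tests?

First move the fungus out of the vapor and see whether it recovers. A scanner records the same area for a paused colony and a dead one, and a large colony may have died after spreading.

Cut equal plugs from a matching position in every dish, including poor performers and fungus-only controls, and put them on fresh agar away from the bacteria. When the control plugs have grown well, calculate vitality as 100 × treated regrowth/control regrowth, leaving the plug out of both measurements. Zero points to death, while about 100 means the effect wore off. Flag plugs that carry stray bacteria, which could still be suppressing growth.

Run at least two Monilinia strains in triplicate, since an isolate may kill only one. Include a bacterium known to be inactive, because even a harmless neighbor can slow a fungus.

Favor isolates that sharply cut regrowth in one strain and inhibit the others more than that inactive bacterium does. Take some strong reversible inhibitors into the fruit tests too, as killers are not proven to protect better.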